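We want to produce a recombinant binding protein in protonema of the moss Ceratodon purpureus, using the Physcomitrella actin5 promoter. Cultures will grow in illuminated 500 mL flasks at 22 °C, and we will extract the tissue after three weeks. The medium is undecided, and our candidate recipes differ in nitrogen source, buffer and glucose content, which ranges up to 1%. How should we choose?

Some of those recipes offer optional food to an organism that can feed itself. Such additions tend to be judged by how the culture grows, but neither growth nor form tells you how much of one protein it will hold weeks later.

Glucose is the ingredient I would question. In illuminated Physcomitrella, 1% can cost over nine-tenths of an actin5-driven product in about a fortnight, with no worthwhile gain in biomass. It also induces caulonema, as auxin does, although auxin raises the yield. Because the mechanism is unknown, I can only suspect the same in Ceratodon. If it holds, choosing by appearance could give you your least productive medium and persuade you that the species is a poor host.

Begin without sugar, and try auxin as a separate treatment. A reasonable starting recipe is Knop with microelements and 1 g/L MES at pH 5.5, inoculated at about 100 mg dry weight per litre. Set up at least three flasks each of that medium alone, with 10 µM 1-naphthaleneacetic acid, and with 1% glucose. Assay weekly for the whole three weeks, because an early sample can miss the loss. If your moss shares the problem, the glucose flasks should fall behind the plain ones in product per gram. Adopt an additive only if it increases the total product harvested per flask.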